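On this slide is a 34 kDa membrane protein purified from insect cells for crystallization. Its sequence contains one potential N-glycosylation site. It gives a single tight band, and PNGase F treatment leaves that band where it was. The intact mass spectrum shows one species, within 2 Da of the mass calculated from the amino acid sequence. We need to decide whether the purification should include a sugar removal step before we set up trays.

Start by comparing the measured mass with the sequence mass. They agree within 2 Da, whereas even one GlcNAc would add 203 Da. This preparation has no detectable N-glycan, and the unchanged band means just what you first thought.

When would you hesitate? Imagine that the gel were your only evidence. A lone GlcNAc resists PNGase F, so a motionless band could still carry sugar. You would then obtain a high-mannose form and run its Endo H and PNGase F products in adjoining lanes. The one sugar spared by Endo H can be enough to lift the band visibly in a membrane protein this small, so that pair would show whether your gel could reveal a remnant.

Here the spectrum has already excluded that remnant, and making those standards would add nothing to the decision. Nor is the result surprising, since potential sites often go unused. Record the site as unoccupied in this preparation, leave the glycosidase step out of the purification, and set up your trays.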